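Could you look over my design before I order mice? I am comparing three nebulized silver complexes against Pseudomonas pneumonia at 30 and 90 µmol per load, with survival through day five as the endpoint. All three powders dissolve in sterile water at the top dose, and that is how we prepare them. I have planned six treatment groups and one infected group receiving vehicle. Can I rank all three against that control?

Yes. A shared vehicle can mislead when an insoluble candidate pushes the whole panel into DMSO, which may suppress the high-dose benefit of the soluble ones. Your three complexes are all delivered in water, so that concern does not arise, and one concurrent infected sham serves them all.

Keep your seven groups. Randomize the mice, match their exposure schedules, and assess humane endpoints blind to treatment. Plot the survival curves, subtract sham survival from each group's day-five survival, and compare the complexes at each dose with confidence intervals.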